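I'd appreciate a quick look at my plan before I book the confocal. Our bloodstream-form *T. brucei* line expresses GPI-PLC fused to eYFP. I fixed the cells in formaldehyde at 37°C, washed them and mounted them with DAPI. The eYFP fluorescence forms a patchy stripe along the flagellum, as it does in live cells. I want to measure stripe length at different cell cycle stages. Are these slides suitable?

Use the slides you have and book the microscope. Fixation at 37°C is a concern when GPI-PLC is detected with antibodies, since the VSG coat apparently sets into a mesh that keeps them out, even after detergent. For that experiment you would chill and wash the cells and then fix at 0°C. You are recording light from eYFP itself, so no antibody has to get through the coat.

1. Collect z-stacks from fields chosen in the DAPI channel, keeping the settings constant and avoiding saturation.
2. Image untagged cells prepared in the same way to set the background threshold.
3. Stage each cell by counting its kinetoplasts and nuclei.
4. Trace each stripe from end to end, using one rule for bridging gaps, and record old and new flagella separately where you can resolve them.
5. Repeat with independent cultures and summarize the lengths by culture and stage.

Your live cells already show the same pattern, which is good reassurance that fixation has preserved the structure you want to measure.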